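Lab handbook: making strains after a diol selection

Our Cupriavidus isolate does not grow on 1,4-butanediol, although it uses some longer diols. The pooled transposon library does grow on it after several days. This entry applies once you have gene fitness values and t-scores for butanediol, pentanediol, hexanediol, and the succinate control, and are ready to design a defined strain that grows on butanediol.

People usually delete just the winner, which can fail because barely growing is enough to dominate a stalled pool.

1. Keep all regulators with fitness above 1 and t above 4, since a necessary second repressor may score modestly.
2. Choose a partner enriched on longer diols but not succinate, beside complementary catabolic genes. This suggests it blocks another step.
3. Build both single deletions and the double immediately, because the partner may help only in combination.
4. Compare their growth with the parent's, since support for pairing is thin. Keep a single if it equals the double.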